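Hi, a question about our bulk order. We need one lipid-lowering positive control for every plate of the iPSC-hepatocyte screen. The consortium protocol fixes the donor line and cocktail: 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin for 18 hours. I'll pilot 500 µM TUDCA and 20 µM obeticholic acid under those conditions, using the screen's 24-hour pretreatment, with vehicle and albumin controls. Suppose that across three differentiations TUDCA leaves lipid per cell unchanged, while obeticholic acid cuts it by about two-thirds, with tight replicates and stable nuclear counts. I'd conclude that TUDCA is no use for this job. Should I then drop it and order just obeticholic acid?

Let me start with whether something in the wells could be handicapping TUDCA. The albumin carrying your fatty acids also binds bile acids, which may lower the free dose, and 1 µM thapsigargin keeps the ER calcium pump blocked in a way that a chemical chaperone may not overcome. Either would matter for a claim about TUDCA's biology. But the cocktail and donor are fixed, and you are using the screen's own pretreatment, so any such handicap would recur on every plate. At 500 µM across three differentiations, it has had a fair trial.

Could obeticholic acid be succeeding for a misleading reason? Bile acids can injure cells, but stable nuclear counts and a per-cell readout argue against cell loss, and 20 µM is well below where I would expect detergent action. Its solvent could alter lipid handling, and albumin can carry or draw off lipid, but your vehicle and albumin controls cover those. It also has no visible chromophore, so optical interference with a lipid stain is unlikely. As an FXR agonist it has a plausible route to lowering lipid, and it need not relieve ER stress to serve your purpose.

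What you need is a large, repeatable decrease under the exact screening conditions, and a two-thirds drop with tight replicates provides that. Given those results, I would be comfortable dropping TUDCA for this screen and ordering just obeticholic acid.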